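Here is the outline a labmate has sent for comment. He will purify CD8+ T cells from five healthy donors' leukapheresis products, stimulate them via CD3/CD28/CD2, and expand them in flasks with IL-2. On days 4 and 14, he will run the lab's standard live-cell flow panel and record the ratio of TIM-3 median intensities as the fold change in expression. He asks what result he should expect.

Add an immunoblot of equal cell numbers from each harvest, because the result depends on which TIM-3 you measure. Your day 14 to day 4 flow ratio should come out below one. Total protein normalized to actin should give a ratio well above one, as should mRNA normalized to 18S. As written, the outline would record a loss of expression without revealing either increase.

By day 14, a larger portion of the protein sits inside the cells, where your panel cannot detect it. The assays also differ in antibody, protein state and normalization, so location may not be the whole explanation.

Split each donor's sample before staining, keep the forward scatter values as an indication of size, and probe the lysates with D5D5R. Compute the blot ratio per cell and per β-actin. A per-cell ratio of one or more means that the falling stain is not tracking the total. If only the actin-based ratio exceeds one, normalization produced that rise.

Replace the single fold change with separate surface and total values, and then go ahead.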